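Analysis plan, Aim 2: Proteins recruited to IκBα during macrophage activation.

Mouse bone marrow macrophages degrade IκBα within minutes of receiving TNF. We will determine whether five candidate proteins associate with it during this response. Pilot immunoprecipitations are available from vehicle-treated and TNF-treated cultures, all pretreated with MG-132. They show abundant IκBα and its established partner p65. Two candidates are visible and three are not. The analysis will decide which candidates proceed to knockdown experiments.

Dropping the three undetected candidates now could discard true partners. Proteasome inhibition can reduce one association while improving recovery of the bait and another partner, so p65 cannot validate these negatives. Matching the drug across arms may still suppress a TNF-dependent difference. Support for this concern is limited to a different bait, and we will test its relevance directly.

1. Pilot negatives will be recorded as "undetected in proteasome-inhibited cells."
2. A drug-free TNF time course, probed for bait and candidates, will set an early harvest time. Partial IκBα loss will be accepted and offset with additional cells.
3. Vehicle and TNF will each be run with and without MG-132 in the same experiment, alongside control IgG on stimulated lysate. If cell yield permits only two arms, both will omit MG-132.
4. Association will be calculated as (candidate signal − background) / precipitated IκBα signal.

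The primary comparison will be TNF against vehicle without inhibitor. The inhibited arms may reveal partners that benefit from stabilization. No pilot negative will be eliminated before the paired retest.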